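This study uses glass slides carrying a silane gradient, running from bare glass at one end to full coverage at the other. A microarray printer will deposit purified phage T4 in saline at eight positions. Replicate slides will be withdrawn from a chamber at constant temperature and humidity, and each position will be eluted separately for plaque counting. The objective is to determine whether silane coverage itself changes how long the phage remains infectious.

**Primary comparison.** Positions will be compared at equal infectious units per wetted area. Identical printed drops would cover less area toward the hydrophobic end, and denser deposits survive longer, creating an apparent trend with silane coverage.

**Inputs.** Footprints will be measured from scaled images of a preliminary print. Because printed drops cannot readily be confined, each position will receive concentration = target density × footprint / drop volume. The target will start all positions several logs above detection, and a second series will use one tenth of it. Doses and drying times will differ and will be reported.

**Estimation.** Sampling will continue until titers are undetectable. Log titer will be fitted against log time, allowing curvature and excluding time zero. Survival time is the crossing of a common detection limit, reported with its confidence interval.

**Interpretation.** Log survival will be plotted against log density. Coinciding curves will favor density as the explanation, while separated curves will suggest further coating effects.

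**Validation.** Matching is unproven at printed volumes, so one position will also compare two spot sizes of equal density.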